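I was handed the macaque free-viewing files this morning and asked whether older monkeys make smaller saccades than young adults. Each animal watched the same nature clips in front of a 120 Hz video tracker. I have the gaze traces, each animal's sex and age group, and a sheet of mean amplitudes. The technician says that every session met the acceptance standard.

Acceptance doesn't tell me both groups were tracked equally. These saccades span few samples, so even sub-1% loss could clip enough to matter.

What if aging causes the loss through drooping eyelids? I still need to adjust, because clipped traces would be camera error.

I'll compute each monkey's invalid percentage, check that the groups overlap, and fit `amplitude ~ age_group + sex` with and without that continuous covariate, reporting both with confidence intervals. If the difference fades, I can only say that I cannot disentangle aging from tracking quality.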